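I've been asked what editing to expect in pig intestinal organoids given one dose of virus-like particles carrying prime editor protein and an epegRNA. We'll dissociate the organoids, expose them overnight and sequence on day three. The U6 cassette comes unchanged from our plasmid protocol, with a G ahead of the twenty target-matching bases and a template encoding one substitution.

I'm moving a design from continuous supply to a single pulse. A flaw that costs little while molecules keep being replaced can become expensive once they aren't.

That leading G is only there to help transcription. In particles the guide tends to run short, and an overhang probably makes it load into Cas9 less well. So I suspect we'll get less editing than the site allows, and I could easily blame the organoids.

In cultured cells the extension can cost three- to fivefold at some targets, but I can't promise that figure here. I'll order two 20-nucleotide spacers, one native and one with its first base changed to G, or just the native one if it already starts with G. I'll package them beside the 21-mer and compare replicated, matched doses below saturation. If the overhang matters in organoids, a 20-mer should give more correct, indel-free reads.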